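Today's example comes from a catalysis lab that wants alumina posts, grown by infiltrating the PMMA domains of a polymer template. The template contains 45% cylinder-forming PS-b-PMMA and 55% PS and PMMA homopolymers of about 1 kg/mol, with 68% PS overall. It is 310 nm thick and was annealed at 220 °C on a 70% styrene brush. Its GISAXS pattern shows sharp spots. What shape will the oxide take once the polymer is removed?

The usual approach is to look up the brush, find that 70% styrene stands PMMA cylinders upright, and answer "posts." But that rule describes neat copolymer, and more than half of this film is something else. Sharp spots alone do not rescue the answer, because horizontal domains can be beautifully ordered too.

Think about who wants the substrate. Short chains are rich in ends, and ends favor walls. When cylinders lie down, the PS matrix and its homopolymer can coat the styrene-rich brush, which compensates for excluding PMMA. So expect a template for horizontal wires. Add enough PMMA to make lamellae, and excluding it becomes too costly. Those layers should mostly stand, even at this thickness.

That explanation is inferred, and its experimental basis is small, so you must check. Follow the primary peak, q*, upward from low homopolymer content. A dominant in-plane peak near 0.866q* points to lying cylinders. Then inspect a cleaved edge all the way down to the brush before growing any oxide.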